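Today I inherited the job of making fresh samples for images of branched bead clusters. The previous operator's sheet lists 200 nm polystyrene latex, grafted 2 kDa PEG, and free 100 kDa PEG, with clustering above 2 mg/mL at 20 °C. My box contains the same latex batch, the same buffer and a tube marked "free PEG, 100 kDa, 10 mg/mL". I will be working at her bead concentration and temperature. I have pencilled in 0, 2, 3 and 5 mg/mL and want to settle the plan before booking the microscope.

The 2 kDa entry caught my eye, because free PEG that short can require roughly 40–50 times the long-chain dose on these beads. However, that entry describes the attached coating. The polymer I am adding is 100 kDa, exactly as before, so her onset remains my guide.

I will keep my series, using 0, 200, 300 and 500 µL of stock per final millilitre. I will book the microscope for tomorrow and again over the next two weeks, since these clusters develop slowly and may not form any sediment.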